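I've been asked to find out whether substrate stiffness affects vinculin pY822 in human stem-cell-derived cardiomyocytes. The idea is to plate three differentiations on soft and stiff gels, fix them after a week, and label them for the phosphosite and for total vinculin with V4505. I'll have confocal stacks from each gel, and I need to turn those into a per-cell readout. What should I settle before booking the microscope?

My first instinct is to segment the adhesions in V4505 and read pY822 inside them. But that fails in fixed developing mouse heart. There the monoclonal shows adhesions, while the phospho-antibody mostly shows cytoplasmic spots, and those spots are absent from newborn Y822F hearts, so they depend on that vinculin residue. I don't know that human cultures will look the same. Still, measuring without the mask is cheap, so I'll do that from the start. Stiffness also changes adhesion size, which would make the mask itself differ between my conditions.

First, I'll fix all gels in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, and stain them together. I'll add alpha-actinin to recognize cardiomyocytes, using a directly labeled antibody after the secondary step, with blocking in between, if host species clash.

Second, I need evidence of specificity that doesn't depend on overlap. Single stains will reveal bleed-through, and no-primary gels of each stiffness will give me background. Matched homozygous Y822F cells would be best, but we have none. I'll incubate spare fixed cultures with phosphatase or buffer alone. Whatever the enzyme removes I can call phosphate-dependent, though that won't prove it is on vinculin.

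Third, I'll frame complete cells and collect planes through their depth, since focusing only at the gel surface could miss cytoplasmic signal. Acquisition settings will stay fixed. I'll look through thin projections one channel at a time, and then merged.

Fourth, I'll choose the threshold from my negative controls before comparing stiffnesses. A spot that clears it stays in, even with nothing under it in V4505. I won't divide the channels pixel by pixel to get a fraction phosphorylated, because they may be showing different pools.

Last, I'll outline each cell and record its pY822 intensity per area, including the interior, adhesions and junctions. I'll average those values by condition within each differentiation and compare soft with stiff.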